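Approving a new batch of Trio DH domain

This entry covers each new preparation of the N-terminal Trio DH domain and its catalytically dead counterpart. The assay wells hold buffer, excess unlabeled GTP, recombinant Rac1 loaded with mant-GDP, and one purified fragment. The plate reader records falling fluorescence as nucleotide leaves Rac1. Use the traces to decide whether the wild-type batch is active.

The usual first choice, comparing wild type with the mutant, is correct here.

1. Confirm the ingredients. In cells, dead DH domains may free endogenous exchange factors from inhibitory myosin II, but these wells contain neither.
2. Match fragment concentrations, because rate depends on dose.
3. Include buffer-only wells to measure spontaneous release, which the mutant should match.
4. Fit exponential decays, and approve batches that clearly outpace the mutant, because that difference reflects catalysis.

Findings in cells vary, so check the mutant against tag alone before using it as a transfection control.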